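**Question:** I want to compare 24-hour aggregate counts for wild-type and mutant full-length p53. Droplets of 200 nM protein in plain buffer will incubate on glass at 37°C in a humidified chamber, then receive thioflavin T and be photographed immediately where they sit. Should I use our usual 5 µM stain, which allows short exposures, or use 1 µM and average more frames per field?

**Best answer:** Your stain binds the very structures you are counting, so it is fair to wonder whether it helps decide how many there are. Probes often disturb a process that runs in their presence. When dilute p53 assembles in thioflavin T, as little as 10 µM holds back aggregate formation, perhaps because dye binds the growing species. That is why people who film the reaction start at 1 µM.

To hinder assembly, though, the dye has to be there while it happens. Your protein spends all 24 hours in plain buffer, and the aggregates you photograph have already formed when the stain arrives. Lowering its concentration can do nothing for growth that is already over.

Use your usual 5 µM, an ordinary concentration for endpoint imaging, on both variants, and keep the short exposures.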